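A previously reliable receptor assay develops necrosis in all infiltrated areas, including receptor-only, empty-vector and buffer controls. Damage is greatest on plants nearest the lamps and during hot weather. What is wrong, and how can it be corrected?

The likeliest problem is heat and light stress on freshly infiltrated tissue. Necrosis with buffer alone means that neither the receptor nor Agrobacterium is needed for the damage, and the pattern points to the growing conditions. Flooded leaves exchange gas poorly and are easily injured under hot lamps.

I would make these changes together:

1. Bring the temperature down. For Nicotiana benthamiana, aim for 22 to 24 °C by day and about 20 °C at night. Log it at leaf height, which can be several degrees warmer than the thermostat reading.

2. Reduce the light. Raise or dim the lamps to give roughly 100 to 150 µmol per square metre per second, with gentle air movement.

3. Let the leaves recover. Infiltrate during a cool part of the day, blot them, and keep plants shaded until the water soaking clears, or overnight. Then restore normal lighting, since many cell death responses need light.

4. Start with unstressed plants. Use a fresh batch at four to five weeks old, watered a few hours beforehand, and infiltrate expanded leaves with minimal pressure.

To confirm the cause, infiltrate your current buffer, fresh buffer and water into separate patches on six plants. Leave three under the lamps, move three somewhere cooler and dimmer, and compare over two to three days. Damage confined to the hot group confirms the environment. Damage from the old buffer alone suggests a preparation error or contamination, so remake it from new stocks as 10 mM MES at pH 5.6, 10 mM magnesium chloride and 150 µM acetosyringone, keeping DMSO around 0.1%. If even water damages the cool plants, check syringe pressure and plant health.

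If the room cannot be cooled, use a growth chamber through the summer. Repeat the affected runs once the negative controls stay green and a known receptor and effector pair responds, because heat can also suppress real recognition.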